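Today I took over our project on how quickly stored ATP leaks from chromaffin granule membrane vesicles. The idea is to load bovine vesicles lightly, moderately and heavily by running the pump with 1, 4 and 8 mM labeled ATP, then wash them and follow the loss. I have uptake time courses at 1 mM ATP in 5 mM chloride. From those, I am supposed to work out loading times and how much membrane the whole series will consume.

I cannot just scale up those time courses. The best chloride level rises with ATP, so our present buffer would probably underactivate the heavier loadings, and I would budget membrane around needlessly poor uptake.

I will spend a little material on tuning first. Each ATP level gets creatine phosphate, creatine kinase and magnesium acetate, with chloride at 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM and gluconate making up the difference. I must check the stocks for sulfate, phosphate and phosphoenolpyruvate, since all three hinder uptake. After subtracting concanamycin blanks, I will pick each maximum. My guess for the two higher ATP levels is 10 to 20 mM, but only the titration can confirm that.

Could one salty buffer serve for everything? No, uptake at 1 mM ATP nearly disappears above 50 mM chloride. Most of the potential is still there, so nigericin would not save it.

I will then measure loading time courses at each optimum, budget membrane from those, and wash every batch into the same leak buffer.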